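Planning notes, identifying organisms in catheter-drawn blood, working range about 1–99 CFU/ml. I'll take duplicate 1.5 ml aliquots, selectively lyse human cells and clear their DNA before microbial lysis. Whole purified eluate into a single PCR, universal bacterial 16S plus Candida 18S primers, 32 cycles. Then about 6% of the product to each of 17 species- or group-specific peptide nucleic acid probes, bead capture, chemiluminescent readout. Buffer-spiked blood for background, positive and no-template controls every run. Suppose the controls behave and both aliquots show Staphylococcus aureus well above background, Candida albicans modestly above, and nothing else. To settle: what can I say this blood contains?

Let's imagine our report turns out wrong despite clean controls, and work backwards. The first place to look is the shared PCR, where abundant S. aureus could use up reagents and hide a minority organism. At the top of our range we have about 150 CFU per aliquot. With five or six 16S copies per genome and some clumping, that is roughly a thousand to a few thousand templates. Thirty-two realistic cycles give something like a billionfold gain, so we approach plateau only late. A minority template would get most of its amplification, and Candida has its own primers and dozens of rDNA copies. Competition could weaken a borderline signal, but it wouldn't create either positive.

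Further back is sampling. At 1 CFU/ml, a 1.5 ml aliquot contains no organism about 22% of the time, and both are empty about 5% of the time, before any extraction losses. That limits our negatives at the very bottom of the range, but becomes negligible by a few CFU/ml.

Earliest is the draw, which no control sees. Both organisms colonize catheters, so line biofilm could supply both aliquots. That is a real possibility for the clinical interpretation, although the organisms would still be in the tube. Contamination during processing is much less likely, given agreeing duplicates and clean blood blanks.

So we can say this sample contains S. aureus and C. albicans, detected as DNA that survived the clearance step and therefore probably came from intact cells. The modest Candida signal counts as a detection, though we can't turn the two signals into relative loads, because lysis, copy number and probe response differ. The other panel targets were not detected, and organisms outside the panel were not tested. Paired peripheral and catheter cultures would address viability and source, without delaying reporting of either organism.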